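Dear colleague,

Calcein-AM stays dark until a cell's esterases cut it. People use its glow to judge how poorly gut organoids pump it out, but microbial colonization possibly raises those esterases, so brighter organoids needn't have weaker pumps. Any signal that cells must manufacture carries this risk, because the condition under study may alter the manufacturing. That brings me to your timetable.

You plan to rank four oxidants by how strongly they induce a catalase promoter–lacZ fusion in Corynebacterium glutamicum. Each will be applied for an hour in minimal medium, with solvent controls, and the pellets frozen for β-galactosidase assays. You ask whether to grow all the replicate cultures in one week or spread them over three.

Either schedule assumes that the step producing colour is indifferent to the chemicals. If it isn't, every replicate will faithfully repeat the same bias. Your LacZ stands where the esterases stand, except that I would expect a loss of signal, which could push your best inducer down the list.

In mycobacteria, oxidants can cut β-galactosidase activity itself, probably by harming the enzyme. Induction is then understated to a different degree for each, with no warning from survival, solvent or promoterless controls. In your organism this is a suspicion, so give the first week to testing it.

Incubate extract from untreated, LacZ-expressing cells with each dose or its solvent for an hour, withholding reducing agents until the assay. Also treat a constitutive fusion and see whether activity falls relative to lacZ mRNA. Then spread at least three independent cultures over separate days, saving RNA from every flask. Rank by mRNA, and rely on the enzyme only if all four agents pass both tests.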